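What else changes when an inhibitor does its job? Bafilomycin stops digestion in lysosomes, so a protein bound for destruction should collect there. After long treatment, however, it can collect in the Golgi, an earlier compartment, probably because the drug also stalls its exit. Delivery to lysosomes is then underestimated.

In neurons, blocking N-type calcium channels should reduce calcium entry. But these channels also activate potassium channels that end each voltage spike. With them blocked, the spike lasts longer and total calcium entry can rise. Both treatments disturb a second process that feeds the measurement.

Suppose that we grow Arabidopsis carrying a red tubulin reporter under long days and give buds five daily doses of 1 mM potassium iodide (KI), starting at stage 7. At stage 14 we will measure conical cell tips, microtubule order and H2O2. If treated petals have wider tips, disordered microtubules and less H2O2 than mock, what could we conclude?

This design also rests on the difference made by one agent. KI is the inhibitor, H2O2 its intended target, and superoxide the connected quantity that goes unmeasured, as the spike might. We could conclude that KI alters the cells, but blaming peroxide loss could overstate its role.

Repeated KI can increase the superoxide signal in mature petals. Unlike the spike effect, this has no known mechanism, and it hasn't been shown to cause widening. Findings vary among labs, so test it here.

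1. Run mock, KI and 5 mM n-propyl gallate groups. The last should lower superoxide.
2. Stain sibling petals for 30 minutes in 40 µM dihydroethidium (DHE) for superoxide or 10 µM CM-H2DCFDA for H2O2, washing the latter three times.
3. Set DHE gain on KI petals, expecting them to be brighter. Lock the settings and image the middle of the adaxial blade.
4. If DHE exceeds mock, report that the phenotype could reflect less H2O2, more superoxide or both.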